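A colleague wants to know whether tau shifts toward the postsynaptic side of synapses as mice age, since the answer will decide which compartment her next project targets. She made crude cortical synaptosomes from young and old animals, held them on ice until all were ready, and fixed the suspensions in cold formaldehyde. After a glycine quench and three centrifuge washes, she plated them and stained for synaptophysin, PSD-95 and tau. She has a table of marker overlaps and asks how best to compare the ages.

Repeat the preparation with ethylene glycol bis(succinimidyl succinate), or EGS, as the fixative before comparing ages. Formaldehyde joins suspended synaptosomes together however carefully one chills and quenches them. A tau-rich terminal stuck to an unrelated postsynaptic particle could look like the very shift she is seeking. The size of this error is unknown, and it need not be equal between ages. Filtering her table by size would miss small false pairs and could bias which terminals remain. EGS causes no visible extra clumping, although that evidence is qualitative.

The wait on ice and the repeated pelleting should also go, because both promote aggregation regardless of fixative. She should handle each sample promptly as follows.

1. Prepare ethanol-rinsed coverslips with 1% 3-aminopropyltriethoxysilane at 60°C for 20 minutes. Give them three water rinses and let them dry.
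2. Take up the synaptosomes in ice-cold PBS, free of Tris and other amines, and make one pass through a 27-gauge needle.
3. Freshly dissolve EGS in dry DMSO at 45.6 mg/mL. Dilute it 1:40 into the sample, giving 2.5 mM, and wait 10 minutes.
4. Stop the reaction with 50 mM glycine, pH 7.0, at 4°C for 30 minutes.
5. Allow an hour on the coverslips without spinning, since opposite charges secure the particles. Wash twice with PBS.
6. Apply 0.05% Triton X-100 for 10 minutes, block, and stain with antibodies validated after EGS.

At each age, she should confirm that brightfield particle sizes resemble those of equally loaded unfixed material, and use serial dilutions to find a density with few accidental neighbors. She also needs to carry a mixture of separately dyed aliquots through the procedure, because those two controls miss existing aggregates. If two-color particles are common, or more frequent at one age, a difference in tau overlap should not steer her next project.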